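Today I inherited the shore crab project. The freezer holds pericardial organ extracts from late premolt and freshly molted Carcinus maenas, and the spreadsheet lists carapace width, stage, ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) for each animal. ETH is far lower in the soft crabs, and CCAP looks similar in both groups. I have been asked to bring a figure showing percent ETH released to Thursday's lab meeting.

I could compute 1 − (postmolt / premolt) in a minute, but no column tells me whether the organs came out whole. ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. Near the molt, the tissue is nearly transparent and very fragile. Leaving the bars behind could look like roughly 95% depletion without any secretion. That is a rough size, so I cannot use it as a correction.

Does the flat CCAP help? It does not, because CCAP runs throughout the organ, and the trunks would retain plenty. I would need a control located where ETH is.

On Thursday, then, I will show recovered amounts without a percentage and explain that stage-dependent tissue loss could account for the gap. Whether these stores really fall at ecdysis is still unresolved, and finding out requires fresh crabs.

First, I will double-label whole mounts for ETH and CCAP to learn exactly which pieces I must recover.

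Second, and most importantly, I will score the bars of every organ before extraction. I will reject organs solely on anatomy, tabulate rejections by stage, and label all amounts as per organ.

Third, I will assay complete intermolt organs alongside ones whose bars I have cut off. If that recreates the spreadsheet's gap, the old extracts cannot demonstrate depletion.

Fourth, I will compare verified whole organs taken just before and just after ecdysis, reserving some to stain for terminals that remain but have emptied.

Fifth, I will sample hemolymph closely through ecdysis, since ETH peaks near 2 nM just before emergence finishes and is back to baseline within two hours. HPLC co-elution with synthetic ETH will guard against nonspecific signal.

Finally, I will multiply concentration in nM by hemolymph volume in ml to get circulating pmol. That ignores clearance, so it only tells me whether stores could supply the peak.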